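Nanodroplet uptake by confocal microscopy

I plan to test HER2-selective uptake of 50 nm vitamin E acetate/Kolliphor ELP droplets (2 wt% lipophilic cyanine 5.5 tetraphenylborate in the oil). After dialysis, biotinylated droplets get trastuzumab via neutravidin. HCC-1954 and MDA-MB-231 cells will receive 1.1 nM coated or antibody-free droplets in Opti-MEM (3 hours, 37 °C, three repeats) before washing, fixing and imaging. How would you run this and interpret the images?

HER2-selective uptake should give bright membrane staining and intracellular puncta in HER2-amplified HCC-1954 cells given coated droplets, with little signal in the other three groups.

Remove unbound neutravidin and antibody, check for aggregation by DLS, and match doses by dye absorbance. Ideally, the antibody-free droplets should also carry neutravidin. Wash identically, fix in 4% paraformaldehyde, and counterstain with Hoechst and fluorescent wheat germ agglutinin. Avoid detergents and alcohols, which disrupt the droplets. Collect z-stacks at fixed, unsaturated settings, subtract untreated-cell background, and compare fluorescence per cell with each repeat as one replicate. Score surface and interior separately, since trastuzumab internalises slowly and a bright rim shows only binding. A well preblocked with excess trastuzumab would confirm receptor dependence.

The reading would fail if dye left the droplets and stained cells by itself. However, a lipophilic cyanine paired with tetraphenylborate strongly prefers the oil, dialysis removes loosely held material, and Opti-MEM offers little protein or lipid to extract it over three hours. Both preparations also share the same core, so leakage would light up the antibody-free groups too. It would not explain a signal requiring both trastuzumab and high HER2.

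The straightforward interpretation therefore holds. Strong signal confined to HCC-1954 cells given coated droplets indicates HER2-selective targeting, and puncta inside the membrane outline show uptake.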